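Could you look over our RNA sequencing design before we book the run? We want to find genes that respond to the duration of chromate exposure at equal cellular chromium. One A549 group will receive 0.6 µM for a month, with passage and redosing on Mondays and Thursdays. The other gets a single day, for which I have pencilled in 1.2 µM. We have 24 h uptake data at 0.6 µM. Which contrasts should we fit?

A gene list from this design could label dose effects as duration effects, because your one-day cells might hold around six times more chromium. With continued passaging, A549 cells can settle at roughly a third of their day-one content. Neither fresh chromate nor poorer growth guarantees a rise.

1. Postpone sequencing and pilot 0.6 µM for two weeks. Check weekly that chromium is stable, standardising density, medium volume and time since feeding.
2. Express chromium per total cell volume and subtract the untreated level.
3. Scale 0.6 µM by the chronic burden divided by your 24 h burden. A ratio of one third gives 0.2 µM, though that ratio is only provisional.
4. Expose equally dense cultures to 0.1, 0.2, 0.4 and 0.6 µM for a day, then interpolate to the chronic level.
5. Measure sister flasks when you collect RNA. Sample early and late between feeds too, since genes may respond to peaks that the harvest misses.

Once the burdens agree, compare each arm with its time-matched control and test the difference between those responses.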